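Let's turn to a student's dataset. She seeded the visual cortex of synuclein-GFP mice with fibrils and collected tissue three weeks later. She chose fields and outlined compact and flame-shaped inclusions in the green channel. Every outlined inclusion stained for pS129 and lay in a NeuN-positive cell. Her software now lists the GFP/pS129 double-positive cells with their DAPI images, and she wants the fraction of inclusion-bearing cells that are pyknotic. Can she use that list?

Ask yourselves when such a list would mislead us. In these mice, a small minority of inclusions can lack pS129, and they often turn up in cells with pyknotic nuclei. Asking for both signals then throws away dying cells. At later times there can be a second difficulty, as long-lived astrocytes come to hold most inclusions and water down the evidence of neuronal death.

Now look at what she actually has. She found her inclusions using green fluorescence, so the antibody had no say in which ones she saw, and all of them proved positive. How many cells does the double-positive rule remove? It removes none. Her list is exactly the one that GFP alone would produce. And because the hosts are all neurons, there are no astrocytes swelling the denominator.

So yes, she should use it. For each mouse, she counts the listed cells with pyknotic nuclei and divides by the total listed. She then summarizes across animals, treating the mouse as the replicate, and reports the pyknotic fraction of inclusion-bearing neurons at three weeks.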